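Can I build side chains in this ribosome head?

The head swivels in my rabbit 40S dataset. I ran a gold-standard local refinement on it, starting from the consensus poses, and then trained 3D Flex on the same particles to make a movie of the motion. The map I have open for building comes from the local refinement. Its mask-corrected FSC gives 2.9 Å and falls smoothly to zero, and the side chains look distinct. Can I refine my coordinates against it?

Your building map comes from independently refined halves, and 3D Flex only supplied the movie. Trouble can arise when both half-maps are reconstructed through one learned deformation model, which may give them correlated background noise that a tight mask conceals. Such a map may be fit only for coarse placement of moving parts. No deformation model touched your reconstruction, and training one afterward cannot change it. Go ahead and refine against the local refinement map to its local resolution, build side chains where the density supports them, and report the usual half-map and model-map curves.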